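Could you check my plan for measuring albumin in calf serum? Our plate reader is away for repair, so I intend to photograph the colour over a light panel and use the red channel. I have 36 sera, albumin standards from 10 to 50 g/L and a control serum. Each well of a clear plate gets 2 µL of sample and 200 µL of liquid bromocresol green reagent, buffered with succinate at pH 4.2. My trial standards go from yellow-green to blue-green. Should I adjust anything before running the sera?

Keep the reagent at pH 4.2 and calibrate as usual. Conventional recipes can be too acidic when dye and buffer have been dried on filter paper, where the wet spot need not have the pH of the stock buffer. There it is worth starting about one unit higher. Your reaction takes place in a hundredfold excess of buffered liquid, which is what the recipe was designed for. Using a camera does not change that chemistry, and raising the pH would add background colour.

1. Bring the reagent and samples to room temperature. Plan triplicate wells for a saline blank, each standard, the control and each serum.

2. Fix the camera squarely above the panel and exclude room light. Lock focus, exposure and white balance, making sure that the blank does not saturate the red channel. Photograph a plate of reagent alone to check for even lighting.

3. Pipette the samples, add reagent and mix without making bubbles. Keep volumes identical, because liquid depth affects the colour.

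4. Work in small groups of wells and photograph each at the same short interval after mixing, ideally about 30 seconds. Other serum proteins react more slowly and inflate late readings.

5. Measure the mean red value in an equal area at the centre of each well, avoiding the walls and reflections. Calculate the response as log10(blank red value / sample red value).

6. Plot response against concentration and inspect the residuals. Over the straight portion, calculate concentration as (response − intercept) / slope. Camera responses can curve, so establish that range from your own standards.

7. Dilute any serum above that range in saline, repeat it and multiply by the dilution factor.

Accept the run if the replicates agree and the control falls within its assigned limits. Include fresh standards on every plate.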